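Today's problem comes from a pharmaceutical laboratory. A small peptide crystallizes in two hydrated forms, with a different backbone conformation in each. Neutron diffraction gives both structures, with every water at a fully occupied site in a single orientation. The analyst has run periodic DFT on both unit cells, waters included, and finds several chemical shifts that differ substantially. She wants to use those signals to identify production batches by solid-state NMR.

Each water has one site and one orientation, and that is the detail to notice. These molecules belong to the structure. The same arrangement repeats throughout the crystal, so the spectrometer sees their effect much as the calculation does.

When would we worry about including water? Suppose she had taken five snapshots of each conformation from a solution simulation. Every snapshot would catch the solvent somewhere different, and that scatter could swamp the conformational differences. We would then replace the waters with a continuum. Her crystals involve no such random draw, and deleting their waters would destroy real hydrogen bonds.

So she should carry on in the ordinary way. She keeps the waters, uses identical settings for both cells, and references the shieldings consistently. Then she chooses resolved peaks whose predicted differences comfortably exceed both the linewidth and the expected calculation error.

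Findings on how best to model water vary between laboratories, so do check predictions like these. Record a spectrum of each pure form before you classify an unknown batch.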